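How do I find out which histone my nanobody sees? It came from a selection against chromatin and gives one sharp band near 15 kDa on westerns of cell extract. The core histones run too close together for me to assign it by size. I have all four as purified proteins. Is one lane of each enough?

Best answer: Add lanes containing H2A plus H2B, H3 plus H4, and all four, keeping each histone's amount the same alone and mixed. One sharp band need not mean one polypeptide. A nanobody can give that band yet bind only the H2A–H2B dimer, probably because overlapping partners reassociate on the membrane as SDS leaves. Your four lanes could therefore all be blank. If a pair reacts without its components reacting, confirm by overlay (blot one histone, add its soluble partner, wash and probe) and by ELISA comparing complexes with single subunits.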